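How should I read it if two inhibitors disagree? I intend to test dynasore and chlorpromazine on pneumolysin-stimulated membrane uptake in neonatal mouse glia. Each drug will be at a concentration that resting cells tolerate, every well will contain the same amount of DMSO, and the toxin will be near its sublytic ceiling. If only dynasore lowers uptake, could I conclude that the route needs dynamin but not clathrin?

People will ask about solvent effects, but matched DMSO removes that explanation for the difference. My concern is that you're treating drugs that are equally harmless at rest as equally harmless under attack. One compound may sensitize cells to an insult while another doesn't, and unequal injury can then pass for pathway selectivity.

Your two drugs can differ in just this way. Dynasore reduces pneumolysin-induced uptake in glia without altering acute permeabilization. Chlorpromazine reduces it at a low toxin dose, but at higher ones adds cytotoxicity and loses its effect, possibly through probe leakage or repair-driven uptake. You could get your proposed pattern even with clathrin involved.

Before excluding clathrin, measure the percentage of propidium iodide-positive cells during uptake for each drug with toxin, as well as for the single treatments and vehicle. Then repeat with a half and a quarter of the toxin, going lower if necessary. Compare the inhibitors where stimulation persists, permeabilization is under about 5%, and neither adds damage. Until then, say of chlorpromazine only that it did not lower uptake at the dose tested.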